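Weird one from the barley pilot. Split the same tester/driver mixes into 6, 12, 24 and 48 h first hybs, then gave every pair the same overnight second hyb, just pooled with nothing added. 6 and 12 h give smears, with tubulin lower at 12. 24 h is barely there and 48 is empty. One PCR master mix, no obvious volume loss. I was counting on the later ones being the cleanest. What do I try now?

Repeat with PEG raised to about 15% for the second hyb. Only tester still single stranded at pooling can form the duplexes with two different adaptors that amplify exponentially. By 24 to 48 hours, those strands are probably so scarce that annealing has stalled, and pooling alone won't restart it. PEG raises their effective concentration, so your later points could still be the cleanest.

- Repeat 12, 24 and 48 hour first hybs at 68 °C in 5% PEG 8000, using your usual driver excess. The best time for barley needs testing, so run each with and without the increase.
- Pool each pair while hot, without remelting the testers. Add 2.5 µl of 55% PEG per 10 µl and hybridize for 24 to 40 hours. About 300 ng of freshly denatured driver, added before adjusting PEG, can help subtraction but won't restore yield.
- Compare tubulin and a known induced gene by qPCR against unsubtracted material. Choose the best target-to-tubulin ratio that amplifies reliably, since tubulin also falls when everything is being lost. A tubulin delay of at least five cycles at equal input is encouraging.

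The less likely cause is DNA damage during prolonged heating. To distinguish them, melt some leftover 48 hour pool at 98 °C for 90 seconds, reanneal overnight, fill in and amplify. A returning smear points to stalled annealing. If it stays blank and internal tubulin primers also perform poorly on the hyb mix itself, make fresh buffer and check its pH.

Meanwhile, keep the 12 hour product, which may already be worth cloning. If you can't raise PEG, stay at 8 to 12 hours.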